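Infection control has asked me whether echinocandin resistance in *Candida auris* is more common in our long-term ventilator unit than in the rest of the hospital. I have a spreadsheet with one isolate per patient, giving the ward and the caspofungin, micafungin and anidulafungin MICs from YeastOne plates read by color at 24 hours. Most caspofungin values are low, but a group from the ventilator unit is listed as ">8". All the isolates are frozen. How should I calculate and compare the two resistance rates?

The natural first move is to count everything over a breakpoint for any echinocandin and run Fisher's exact test. Here that could create a ward difference out of a reading artifact. A ">8" entry means the caspofungin row was all pink, which happens with *FKS1* mutants but also with inhibited wild-type cells that are still metabolizing. One such wild-type strain spreading through a unit would resemble an outbreak of resistance. Settle the classifications first.

1. Subculture every isolate listed as ">8" and set up new 24-hour plates. The spreadsheet cannot tell you how much growth there was.

2. For each fully pink caspofungin row, examine the bottoms of the wells with a magnifying mirror. Take as the MIC the lowest concentration giving around 50% less growth than the drug-free control, paying no attention to color. Retain ">8" only if none does. Add a column identifying the endpoint.

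3. If a row does change color, use its first purple or blue well, even if pink reappears further along.

4. Keep the color MICs for micafungin and anidulafungin, since growth readings of those drugs miss more resistance.

5. Across the whole dataset, flag isolates above 0.25 mg/L for either of those two drugs and have *FKS1* sequenced. Filtering at 4 mg/L could lose up to about half of the mutants.

6. For each location, divide the confirmed mutants by the patients tested, and label this as the rate of confirmed *FKS1* mutation. List unresolved isolates separately, and count nobody on caspofungin alone. Now compare the proportions, with confidence intervals, remembering that transmission makes cases less independent than the test assumes.

Reading growth is a subjective, off-label judgment, so use two readers who do not know the ward. Include sequenced controls and run reference microdilution from the same suspensions. The 0.25 mg/L screen has little independent support, particularly outside clade I, so sequence some unflagged isolates as well.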